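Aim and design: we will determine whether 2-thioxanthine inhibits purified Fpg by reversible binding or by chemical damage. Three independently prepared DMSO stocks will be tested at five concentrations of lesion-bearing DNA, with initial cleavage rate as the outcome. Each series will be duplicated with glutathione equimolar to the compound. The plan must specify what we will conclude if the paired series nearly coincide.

Nearly coincident series can arise even during oxidation. A disulfide formed in the DMSO stock oxidises Fpg's finger and ejects zinc, and at 10 mM compound equimolar thiol slows release only about twofold or less. Glutathione will therefore not decide the classification.

Zinc release from 5 µM enzyme will be followed in triplicate at 500 nm with 100 µM of the indicator PAR, calibrated against zinc sulfate. Conditions will be solvent, 10 mM compound, 10 mM glutathione and both together. We will fit zinc released per enzyme to A(1 − exp(−kt)) and compare rate constants.

The primary activity comparison will be 0.2 mM compound with and without 1 mM of the reductant TCEP, added before enzyme, against solvent and TCEP-only controls. Each stock will undergo LC-MS for disulfide, fresh DMSO-free reduced compound will be assayed, and protein mass will be used with PAR to confirm finger damage.

We expect disulfide in the stocks, zinc loss and largely preserved activity with TCEP. On that outcome, we will report irreversible oxidation by a stock-derived disulfide and omit binding constants.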